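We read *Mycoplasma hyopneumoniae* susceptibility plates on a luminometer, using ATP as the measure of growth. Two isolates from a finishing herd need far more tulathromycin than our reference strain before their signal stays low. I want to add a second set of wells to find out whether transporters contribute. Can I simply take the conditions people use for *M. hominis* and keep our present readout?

Keep the luminometer, but start the pump inhibitor, reserpine, at 5 µg/mL. The 20 µg/mL used for *M. hominis* impairs *M. hyopneumoniae* growth with no antibiotic present. A smaller population supplies less ATP, so wells can slip under your cutoff for reasons unrelated to transport. The size of that bias is unknown, so there is no correction factor.

A quarter of the usual dose can allow normal growth and still reveal MIC decreases of several hundredfold for some macrolides. That has not been established broadly in herd isolates, so test yours.

Expose approximately 10⁶ CFU/mL to reserpine alone at 0, 5, 10 and 20 µg/mL in solvent-matched indicator broth. Use the largest amount that causes no delay in color change, trying less than 5 if needed. Verify it with overlapping daily colony counts out to 96 hours. Also check that it does not alter the light from an ATP standard.

Then run both tulathromycin series, with inhibitor-only and vehicle-only wells for each isolate. A consistent MIC drop of fourfold or greater favors efflux. A flat result leaves the question open.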